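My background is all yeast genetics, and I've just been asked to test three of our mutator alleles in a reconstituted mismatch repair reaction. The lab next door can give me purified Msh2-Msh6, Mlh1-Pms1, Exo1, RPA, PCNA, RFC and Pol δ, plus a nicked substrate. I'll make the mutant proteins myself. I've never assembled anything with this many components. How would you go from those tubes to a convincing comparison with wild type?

I'd get wild type working first, ideally beside someone next door, using their protocol. Check which side of the mismatch the nick is on. Mlh1-Pms1 is largely dispensable with a 5′ nick, so alleles affecting it or its recruitment need a 3′ substrate.

Without a protocol, start with 100 ng DNA in 20 µl and roughly 25 nM Msh2-Msh6, 20 nM Mlh1-Pms1, 0.2 nM Exo1, 150 nM RPA, 30 nM PCNA, and 10 nM each of RFC and Pol δ. Use HEPES pH 7.6, 5 mM magnesium, 0.5 mM manganese, 2 mM ATP, 100 µM dNTPs, DTT, BSA and about 100 mM total KCl, counting the protein stocks. Work from single-use aliquots, and make one master mix on ice lacking the protein under test, Exo1, RPA and Pol δ.

Add the test protein, preincubate for ten minutes at 30°C, then add the other three. Incubate for 10 to 120 minutes, purify the DNA, and score repair, usually as restoration of a restriction site. Confirm that omitting Msh2-Msh6, or Mlh1-Pms1 on the 3′ substrate, drops it to background. Excess Exo1 can bypass Mlh1-Pms1.

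Purify your own wild type alongside the mutants, so you aren't comparing two labs' preps. Titrate each at a time point before wild type plateaus, matching storage buffer volumes, with three repeats and ideally two preps. Compare them at 140 mM KCl too (less if wild type weakens), since 100 mM can hide a defect in activating Mlh1-Pms1. Mixing mutant with wild type checks for an inhibitor or dominance. If a mutator still looks normal, try less protein or measure nicking directly at both salts, then check its abundance in cells.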